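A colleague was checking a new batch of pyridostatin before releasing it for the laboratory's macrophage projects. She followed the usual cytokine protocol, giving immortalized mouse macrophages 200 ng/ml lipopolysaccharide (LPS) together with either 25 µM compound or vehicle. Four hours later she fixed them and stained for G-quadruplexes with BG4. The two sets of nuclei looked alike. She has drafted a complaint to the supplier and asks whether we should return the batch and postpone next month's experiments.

A BG4 image records the quadruplexes available to the antibody at fixation, which depends on the state of the cell as well as on the ligand. In macrophages, LPS delivered alongside or ahead of pyridostatin can remove the expected gain in signal, even though the combination still suppresses cytokines. A perfectly good batch could have produced these slides.

The complaint should wait until she has tested the batch without LPS, as follows.

1. Seed the same line and treat unstimulated wells with vehicle or 25 µM of the new batch for four hours. This is the comparison on which the decision rests. Include a trusted older batch if any remains.
2. Fix and stain the wells together, and keep the microscope settings constant.
3. Outline nuclei with a DNA counterstain and record the BG4 intensity of each.
4. Divide each batch's mean by the vehicle mean, and obtain this ratio in three independent experiments.
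5. If wells are available, repeat her two LPS conditions alongside, checking viability because LPS makes the compound less well tolerated. The interaction is documented in only one macrophage line, and these wells will show whether ours shares it.

If the new batch consistently gives a ratio above one without LPS, it shows the expected activity, and her first slides provide no grounds for returning it. If it stays near one while the older batch raises the signal, she has reason to contact the supplier. If neither works, she should examine the staining before blaming either bottle.

Moving the same co-treated samples to flow cytometry is unlikely to help, because the loss can appear there too. Its cause remains unsettled. Finally, passing this check supports stabilization at this dose, but leaves open whether stabilization is what lowers the cytokines.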